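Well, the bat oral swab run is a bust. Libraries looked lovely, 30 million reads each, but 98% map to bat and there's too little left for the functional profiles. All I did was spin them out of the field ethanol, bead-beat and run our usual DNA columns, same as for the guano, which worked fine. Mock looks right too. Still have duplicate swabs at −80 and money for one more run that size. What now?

Your best bet is to remove bat DNA before extraction by selective host lysis, and prove it works before paying for the run. Ethanol storage doesn't rule this out, as bacteria can stay intact enough to shield their DNA while the host's is digested. Some taxa may be lost, though, so test it on your swabs.

1. Split three or four expendable duplicates. Pellet at 16,000 g, remove all the ethanol and resuspend in 200 µL PBS.
2. Run half of each through HostZERO, depleting before bead-beating, and extract the other half as usual. Include your mock and a blank for each kit, since reagent DNA can mimic gains in groups such as Pseudomonadaceae.
3. Compare the halves by 16S and bat gene qPCR, then sequence shallowly to check for skew in taxa and genes. Expect low yields.
4. Commit if you reach roughly 10 to 20% microbial reads, giving 3 to 6 million per sample against at most 600,000 now.

If bacterial losses are heavy, try the NEBNext Microbiome DNA Enrichment Kit, which captures methylated host DNA. It needs fragments of about 15 kb or longer, so extract with gentle enzymatic lysis (lysozyme and mutanolysin, then proteinase K). Enrichment can be modest, and swab yields may be limiting.

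If enrichment disappoints, spend the run on the best fifth of your existing libraries, balanced across groups, for about 3 million nonhost reads each. Check first that those reads really are bacterial, and cover the remaining samples with 16S.

Next season, freeze some swabs in buffer with 15 to 20% glycerol to help keep bacteria intact.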